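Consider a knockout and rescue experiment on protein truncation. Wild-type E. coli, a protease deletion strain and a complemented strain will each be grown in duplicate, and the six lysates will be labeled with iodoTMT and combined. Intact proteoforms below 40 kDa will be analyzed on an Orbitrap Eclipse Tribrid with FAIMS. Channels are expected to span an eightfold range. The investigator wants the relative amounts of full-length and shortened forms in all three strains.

The detail to notice is that undigested proteins must supply six reporters of very unequal strength. Under these conditions, a single stepped HCD scan at 30/40/50% produces the whole set for only about a quarter of cysteine-containing identifications. Collision energies that give good sequence coverage probably release too few reporters.

An ordinary accuracy control misses the shortfall. When one lysate is split and mixed in known amounts, the ratios that survive fall near their true values, although most tagged proteoforms go unquantified.

Set up the experiment as follows.

1. Program two MS2 events for each selected precursor.
2. Use CID at 25% normalized collision energy in one, and search these spectra to identify full-length and truncated forms.
3. Use HCD at 80% in the other, and assign its reporter intensities to the matching identification.
4. Check each identified form for cysteine. A truncation product that has lost every cysteine has no tag and cannot be quantified, even if its parent can.
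5. Count a form as quantified only when it has cysteine and all six reporters, and evaluate the acquisition by this count.

Expect about 30% fewer identifications than a stepped scan would give, and about twice as many quantified proteoforms. For planning, assume that around 60% of cysteine-containing identifications will be quantified, though this is not an upper limit. The others may have channels too faint to detect or may still shed reporters poorly. Once cysteine-free forms are included, the quantified share is a quarter to a third of everything identified.

A single stepped scan remains preferable when the main goal is a catalog of cleavage products, or when it quantifies equally many forms in a pool run both ways at the real channel ratios. This investigator needs amounts across strains, and should therefore acquire both the CID and the HCD scan.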